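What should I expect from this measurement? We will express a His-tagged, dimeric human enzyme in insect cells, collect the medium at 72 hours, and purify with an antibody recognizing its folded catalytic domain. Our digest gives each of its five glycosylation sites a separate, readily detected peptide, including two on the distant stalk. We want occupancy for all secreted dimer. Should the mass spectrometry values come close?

Peptide coverage is what people generally fear, and your digest settles it. Less obvious is that a molecule must pass a test of quality to be measured at all. Any separation shifts a mixture's composition when its members differ in how well they are retained. Lipid chemists meet this when a hexane wash meant for fat also takes ceramides, leaving an extract disproportionately rich in phospholipids.

If dimers lacking a glycan fold less reliably, they will be your ceramides, departing with the impurities. I would suspect values that are too high at a few sites, although a glycan that hinders binding could reverse that.

Don't assume the stalk is exempt. In soluble HIV envelope trimer, antibody capture can lift occupancy by roughly 20 percentage points or more far from the epitope. Whether your enzyme follows suit needs checking. Divide two independent harvests between the antibody and nickel capture followed by size exclusion. See whether any site differs more between routes than between harvests, and use the tag-purified dimer for your estimate.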